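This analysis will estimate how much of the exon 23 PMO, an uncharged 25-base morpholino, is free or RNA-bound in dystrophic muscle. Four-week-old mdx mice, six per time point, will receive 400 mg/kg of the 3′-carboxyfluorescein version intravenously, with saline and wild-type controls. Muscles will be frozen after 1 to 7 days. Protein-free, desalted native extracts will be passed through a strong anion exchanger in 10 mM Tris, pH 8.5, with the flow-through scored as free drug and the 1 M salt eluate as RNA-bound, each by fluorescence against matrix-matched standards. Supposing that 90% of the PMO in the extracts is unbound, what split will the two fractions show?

Your separation depends on free PMO having no charge, so the first thing to check is the molecule you are actually loading. The backbone is neutral, but carboxyfluorescein attached through an amide carries about two negative charges at pH 8.5, from its remaining carboxylate and its phenolate. Slight deprotonation of the guanine and thymine bases may add roughly one more.

That charge could alter delivery or activity relative to untagged PMO. Any such effect would matter when extrapolating to the untagged drug, but it cannot explain the column split, since we are already supposing that 90% of the extracted material is unbound.

The effect on the chromatography is much larger. A desalted sample in 10 mM Tris offers very little competition for a strong anion exchanger, and two or three charges, two of them concentrated on an exposed aromatic dye, should be enough for retention. RNA duplexes will bind much more tightly, but a single 1 M salt step releases both species together. Even retaining half the free conjugate would turn a true 10% bound into an apparent 55%, and I expect retention to be well above half. Matrix-matched standards will correct the fluorescence response, but not the assignment of the fractions.

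You will most likely see little fluorescence in the flow-through and the great majority, roughly 90% or more of what you recover, in the salt eluate. The drug will appear mostly RNA-bound although it is mostly free. Before using the mice, run the tagged PMO alone, spiked into RNase-treated extract with the enzyme removed, and pre-annealed to complementary RNA. Use those controls to set a salt gradient or intermediate wash, since free conjugate should elute well before the duplex. A native gel with the same controls would also separate them.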